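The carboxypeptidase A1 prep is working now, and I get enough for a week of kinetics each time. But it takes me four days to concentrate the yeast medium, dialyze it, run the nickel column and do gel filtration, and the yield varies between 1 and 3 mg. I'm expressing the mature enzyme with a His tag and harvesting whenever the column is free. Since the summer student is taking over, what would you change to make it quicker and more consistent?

I'd fix the harvest time and capture the enzyme directly from the medium. Harvesting whenever the column is free is the likeliest source of variation, while concentration and dialysis probably take most of the time.

Run one time course, measuring activity in the medium at 24, 48, 72 and 96 hours of expression, and adopt the earliest point near the maximum. Standardize the starting density, temperature, pH and feeding, and start from a fresh plate each time. Book the column before inoculating, and freeze the clarified medium if plans slip, once you've checked that activity survives thawing.

For capture, adjust the medium to pH 7.5, add NaCl to 300 mM, then spin and filter, since a precipitate often forms. Load onto 2 to 5 mL of a strip-resistant resin such as Ni Sepharose excel, or batch bind for one to two hours. Wash with 10 to 20 mM imidazole and elute with 250 to 500 mM. Desalt promptly into your usual buffer, because imidazole inhibits the enzyme, and avoid EDTA. If direct binding is poor, tangential flow filtration with a 10 kDa membrane will concentrate and exchange the medium in a few hours.

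Compare specific activity and purity before and after gel filtration once. If they match, drop that step, and you should finish in a day or so. Have the student assay the medium, flow-through and eluate each time, which separates poor expression from purification losses. If your tag is C-terminal, activity in the flow-through could mean the enzyme is trimming it during culture. That is only a possibility for CPA1, so check by blotting the time course samples with anti-His. If the His signal falls behind the activity, harvest when tagged enzyme peaks.

If yields stay low, the bigger improvement is to express the proenzyme and activate it with trypsin, since the propeptide aids folding and secretion and keeps the enzyme inactive in culture. That means recloning and rechecking the kinetics, so I wouldn't make it a condition of the handover. For now, do one larger prep together and freeze single-use aliquots, which could cover much of the summer.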